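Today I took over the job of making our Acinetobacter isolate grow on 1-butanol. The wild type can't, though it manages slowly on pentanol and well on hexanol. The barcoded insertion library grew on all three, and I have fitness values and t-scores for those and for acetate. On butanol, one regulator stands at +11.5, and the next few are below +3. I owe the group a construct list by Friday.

I'm tempted to write down one gene, but +11.5 only says that this mutant outran cells that weren't moving. It could still be a miserable grower. With one insertion per cell, I also have no measurement of any pair.

So I'll pull every regulator with butanol fitness over 1 and t over 4, then see which jump on pentanol or hexanol while staying quiet on acetate. Next I'll look for adjacent catabolic operons that go negative where the regulator goes positive, and check what homologs regulate. Hexanol should give the clearest pathway map, since the butanol winner may mute other scores. Ideally one repressor covers alcohol oxidation and the other covers use of the resulting acid.

Friday's list will have the winner, that partner and the double, all in frame and started together. If I waited for the partner to work alone, I could discard exactly the gene I need.

I'll compare lag, rate and final density with wild type in replicate on all three alcohols. This is a cheap bet on limited evidence, and it assumes the enzymes exist. A tie goes to the single.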